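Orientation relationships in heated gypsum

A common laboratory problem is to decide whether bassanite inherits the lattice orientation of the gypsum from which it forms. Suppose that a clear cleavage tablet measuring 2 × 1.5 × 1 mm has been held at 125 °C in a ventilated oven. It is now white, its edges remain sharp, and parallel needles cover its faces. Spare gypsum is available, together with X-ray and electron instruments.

The deciding variable is the size of the crystal when it is heated. Expect a tablet like this to give continuous X-ray rings despite its orderly exterior. Water leaves the surface readily, allowing oriented growth there. Deeper down, it appears to collect in cavities, where gypsum dissolves and hemihydrate precipitates in random directions. The needles thus exaggerate alignment, while bulk diffraction conceals what alignment exists.

To test inheritance, first grind the spare gypsum to below 35 µm, and then heat it at 130 °C for an hour. Complete conversion corresponds to a 15.7% mass loss, whereas a loss near 20.9% signals soluble anhydrite. Keep the product under dry nitrogen and deposit it from absolute ethanol on carbon-coated TEM grids. Record diffraction quickly from several places on several grains, indexing any rings in case the beam has produced CaO.

A single-crystal bassanite pattern from a porous grain that was once one crystal supports inheritance, or topotaxy. Compare this with pole figures from the tablet, rotated fully in 5° steps. Establishing the exact relationship also requires indexing the parent and stating its cell setting.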